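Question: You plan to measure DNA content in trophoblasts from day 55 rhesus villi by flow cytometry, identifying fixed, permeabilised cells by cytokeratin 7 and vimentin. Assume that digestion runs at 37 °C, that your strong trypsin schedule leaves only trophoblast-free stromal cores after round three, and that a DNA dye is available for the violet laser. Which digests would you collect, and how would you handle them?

Model answer: Trypsin's tendency to strip surface antigens is no concern, because both markers are intracellular.

Serial digestion leaves a residue, and discarding it biases a sample if some wanted cells are slow to emerge. This happens with mild trypsin on early rhesus villi, where rounds 4–8 supply the most numerous and purest trophoblasts. It requires, however, that trophoblasts remain in the residue. Here none remain after round three, so further rounds could add no target cells.

I would collect the first three digests and stop. I would quench each with serum, pool and wash the cells, then fix and stain them, measuring DNA in single cells positive for cytokeratin 7 and negative for vimentin.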